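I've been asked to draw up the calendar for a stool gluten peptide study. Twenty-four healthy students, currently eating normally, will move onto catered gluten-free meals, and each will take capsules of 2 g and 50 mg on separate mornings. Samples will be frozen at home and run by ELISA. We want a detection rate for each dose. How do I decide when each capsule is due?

The calendar has to let me say that one exposure has finished showing before the next begins. Watching for the signal to vanish would work if it faded steadily. With intermittent output, though, it vanishes and comes back, and the next exposure collects the credit.

My students really have three exposures, since their usual diet supplies grams of gluten. If either large one shortly precedes the 50 mg, its tail will push the small dose's rate upward.

Stool peptides do behave this way, possibly because gluten lingers in the gut or is spread unevenly in stool. After gram amounts they can resurface a week or more later, following several negative days, at concentrations I couldn't tell from a fresh 50 mg. So negatives alone can't trigger the next capsule.

I'll book two weeks of catered meals, a cautious though untested interval, and require negative stools as well. Then comes 50 mg, a gap of about four days, and finally 2 g, with every bowel movement collected until at least eight days after that.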